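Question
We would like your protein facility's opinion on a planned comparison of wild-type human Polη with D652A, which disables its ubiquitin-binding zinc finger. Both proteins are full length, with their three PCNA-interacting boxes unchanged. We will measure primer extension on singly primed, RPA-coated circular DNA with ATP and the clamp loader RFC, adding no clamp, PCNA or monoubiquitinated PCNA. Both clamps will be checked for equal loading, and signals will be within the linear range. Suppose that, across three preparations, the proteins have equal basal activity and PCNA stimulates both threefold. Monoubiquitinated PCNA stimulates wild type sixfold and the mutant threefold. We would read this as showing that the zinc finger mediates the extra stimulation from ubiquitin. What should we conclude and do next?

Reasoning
The reading leans on D652A removing ubiquitin recognition while leaving the polymerase otherwise able to respond, and nobody has measured binding here. Suppose that is false. The zinc finger sits in the same C-terminal region as the PCNA-interacting boxes, so the substitution could disturb its neighbours. Ubiquitin might then help through some other route, perhaps by holding the clamp on the DNA for longer, while the mutant simply cannot take advantage.

What would I expect in that case? A polymerase with impaired clamp contacts should respond less well to ordinary PCNA, yet both proteins gain threefold. A partly misfolded or inactive preparation should show lower basal activity, and that is equal across three preparations. Nor does a longer-lived clamp fit easily, since loading is matched and a general increase in clamp availability ought to help both proteins.

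Could the mutant be stuck at a ceiling? The signals are in the linear range, and wild type reaches sixfold on the same substrate, so the assay has room. An intrinsic limit would have to leave the mutant normal in two conditions and stop it at precisely its ordinary PCNA level in the third. I cannot exclude that, but it needs a coincidence, whereas losing the ubiquitin contact predicts exactly this value. The same goes for a stimulating contaminant in the modified clamp, which would have to discriminate between proteins differing at one ubiquitin-binding residue.

I also wonder whether three intact boxes could mask the finger's contribution. That would have been a concern with a negative result, but here the contribution is visible. The mutant's remaining threefold stimulation is just what those boxes should supply.

So the proposed account is much the stronger, and I am confident in it. I would run the comparison as designed, with nothing added. Given these numbers, I would conclude that the zinc finger mediates the extra twofold stimulation from PCNA monoubiquitination in this reconstituted assay, and the next step is to write that up with the values from each preparation.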